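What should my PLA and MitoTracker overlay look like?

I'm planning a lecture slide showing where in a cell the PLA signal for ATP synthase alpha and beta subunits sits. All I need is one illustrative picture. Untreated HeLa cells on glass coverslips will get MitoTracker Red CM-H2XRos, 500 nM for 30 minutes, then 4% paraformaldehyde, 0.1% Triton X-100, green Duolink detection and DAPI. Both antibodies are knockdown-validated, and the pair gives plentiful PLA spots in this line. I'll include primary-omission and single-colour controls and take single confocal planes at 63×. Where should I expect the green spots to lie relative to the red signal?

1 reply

Alpha and beta sit next to each other in the F1 head of ATP synthase, on the matrix side of the inner membrane, so the question is whether your preparation could shift either colour away from that location.

The dye is the first candidate. CM-H2XRos has to be oxidized to fluoresce, accumulates according to membrane potential, and attaches to thiols through its chloromethyl group. At 500 nM it can stress mitochondria somewhat or add a faint cytoplasmic haze. However, untreated HeLa cells should load well, thirty minutes is a short exposure, and any mitochondria that round up will take their ATP synthase with them. The covalent attachment is also why useful red signal should survive paraformaldehyde, Triton and the warm Duolink incubations. It is unlikely to mask enough epitopes to spoil a picture of such an abundant complex.

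Antibody access to the matrix could be limiting, but you already get plentiful spots with a knockdown-validated pair. ATP synthase has also been described at the cell surface, and both subunits are made in the cytosol before import. Those pools should be tiny beside the assembled mitochondrial enzyme, so they would contribute only occasional outliers.

The detection chemistry has more effect on appearance. Each spot is a ball of amplified DNA several hundred nanometres across, comparable to the width of a mitochondrion, and its centre can sit slightly away from the proteins that seeded it. Some spots will therefore overhang a tubule, while others will belong to mitochondria just outside your confocal plane. Only a small fraction of complexes yield a product, so the tubules won't be evenly coated.

Expect discrete green dots on or immediately beside the red network, yellow where the intensities match, densest around the nucleus and largely absent from its interior. I'm confident of that pattern, and I would run the protocol as written. The thin edge of a well-spread cell should show it most clearly for your slide.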